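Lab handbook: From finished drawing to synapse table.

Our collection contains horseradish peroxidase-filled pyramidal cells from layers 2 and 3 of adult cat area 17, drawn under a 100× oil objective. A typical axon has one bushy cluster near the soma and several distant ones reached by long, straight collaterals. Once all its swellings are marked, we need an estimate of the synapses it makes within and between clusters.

Count clusters and linking collaterals separately, and multiply the linking count by 0.55.

1. Outline the branched, bouton-rich regions and assign the straight, sparsely beaded runs to links. This matters because nearly every cluster bouton forms a synapse, while close to half of linking swellings have mitochondria and no vesicles.

2. Write down swelling sizes and your cutoff. Many linking swellings are tiny, so the factor probably shifts with what you include.

3. Calculate synapses = cluster count + 0.55 × linking count. For example, counts of 3,000 and 400 would give 3,000 + 220. The total barely moves, but a raw count would nearly double the figure between clusters.

4. Report the range obtained with 0.4 and 0.7, here 160 to 280 linking synapses. The default has a slender basis, so the real uncertainty may be greater.

5. When possible, follow swellings of all counted sizes from both compartments through serial electron microscopy, looking for vesicles and a postsynaptic density. Divide synaptic swellings by all those examined, and compare several cells before pooling, because they may differ.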